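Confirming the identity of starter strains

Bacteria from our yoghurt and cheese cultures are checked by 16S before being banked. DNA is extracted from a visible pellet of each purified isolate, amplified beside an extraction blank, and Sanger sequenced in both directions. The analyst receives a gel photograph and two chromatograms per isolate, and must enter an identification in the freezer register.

A visible pellet of a pure isolate supplies overwhelming amounts of template. Randomly arriving reagent molecules mislead when sample DNA is scarce, but here they cannot shape the trace. Follow the standard routine.

1. Check that the blank has no band, to catch gross contamination.
2. Trim poor ends and assemble both reads, because miscalled bases distort matches.
3. Inspect for extensive double peaks, which can indicate a mixed culture.
4. Search against type strains and record the best-supported identity, stopping at genus when species tie, since close relatives can share their 16S sequence.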